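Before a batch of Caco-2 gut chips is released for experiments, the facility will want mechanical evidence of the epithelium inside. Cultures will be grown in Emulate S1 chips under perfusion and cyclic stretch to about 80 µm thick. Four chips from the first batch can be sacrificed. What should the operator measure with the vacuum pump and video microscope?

1. Measure recoil, because this tissue extends it by about half while leaving no detectable mark on static stretch.
2. Release abruptly from −700 mbar and film the pores, focusing at rest to catch late recovery.
3. Fit ln(crosswise strain) against time. The decay is exponential, so τc = −1/slope.
4. Since labs report different outcomes, retime the four spares after sham flushing, then an hour after adding trypsin, with cells rinsed away and pneumatics unchanged.
5. Accept τc as evidence of tissue if only stripping lowers it beyond scatter.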